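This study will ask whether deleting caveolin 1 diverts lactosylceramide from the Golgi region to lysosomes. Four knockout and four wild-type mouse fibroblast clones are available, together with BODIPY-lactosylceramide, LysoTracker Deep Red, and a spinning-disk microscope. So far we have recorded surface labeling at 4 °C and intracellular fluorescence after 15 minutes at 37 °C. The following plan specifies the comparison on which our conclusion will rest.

Concluding from the existing recordings could wrongly declare sorting intact, since faster routes probably mask the slow caveolar contribution until lipid has been in excess for hours. We will therefore supply 5 µM albumin-complexed probe continuously for 3 hours at 37 °C, followed by washing and a 1-hour probe-free chase. The endpoint is background-corrected BODIPY intensity in LysoTracker-positive regions divided by whole-cell intensity. Cold and 15-minute samples serve as controls and should not differ by genotype. Findings elsewhere are inconsistent, so whoever runs this must check that the effect repeats across clones.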